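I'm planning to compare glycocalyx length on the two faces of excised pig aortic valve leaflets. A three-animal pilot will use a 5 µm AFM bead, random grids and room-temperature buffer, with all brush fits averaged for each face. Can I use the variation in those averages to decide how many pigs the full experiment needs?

First consider what would be varying. Your fit takes the surface's structure as given, and errors in a given are passed to the estimates, often without spoiling the fit. Population geneticists can closely match a strongly beneficial variant's spread in continuous culture with a discrete-generation model, yet overestimate how often it arises, because that rate soaks up the timing errors.

Your given is an unbroken coat. Excised mouse aorta has bare patches, which the brush model misreports as short brushes on stiff cells. I suspect leaflets do the same, though that needs checking. If so, your averages will run low and mix coverage with length, and you would size the experiment for the wrong quantity.

Use the pilot to classify the curves first. Gather hundreds per face, and fit a two-component Gaussian mixture to log length and log deep modulus. It will always split the data, so look for distinct clusters forming spatial patches. Partial hyaluronidase digestion should move curves into the short, stiff cluster while leaving the centres similar. If these checks hold, discard that cluster's lengths, calculate animal numbers separately for covered fraction and covered-site length, and use the larger.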